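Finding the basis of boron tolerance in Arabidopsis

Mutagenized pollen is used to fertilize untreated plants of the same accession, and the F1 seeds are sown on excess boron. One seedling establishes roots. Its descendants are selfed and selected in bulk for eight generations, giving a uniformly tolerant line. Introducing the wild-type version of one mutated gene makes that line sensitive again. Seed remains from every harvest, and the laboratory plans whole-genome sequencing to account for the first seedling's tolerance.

The most informative material is the oldest seed packet. Sequence a pool of its seedlings beside the parental accession, keeping heterozygous as well as homozygous calls.

The first plant may have carried two recessive defects in one pathway that gave tolerance when both were heterozygous. If either suffices when homozygous, selection can fix it while an embryo-lethal partner drops out. With nothing maintaining that partner, carriers make up 2/(2^n + 1) of fertile plants after n selfings, which is under 1% by the eighth. The late line could thus breed true and be complemented by one gene despite having begun with two mutations.

Allow a broad range of allele fractions, and keep damaging variants in essential genes even if later harvests lack them. Map, then test all remaining candidates by partial knockdown on boron, treating negatives as inconclusive.

This reasoning rests on limited evidence from worms, so check it by recreating the leading allele. A heterozygote as tolerant as the founder settles the matter. Otherwise, compare many double heterozygotes with both single heterozygotes at the original boron concentration.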